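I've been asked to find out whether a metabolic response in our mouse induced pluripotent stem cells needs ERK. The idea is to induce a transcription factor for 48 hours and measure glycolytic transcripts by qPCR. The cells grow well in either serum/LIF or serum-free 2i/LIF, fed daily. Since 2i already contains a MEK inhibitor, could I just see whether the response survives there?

Survival wouldn't settle it. In E14Tg2a embryonic stem cells, phosphorylated ERK (pERK) returns about 8 hours after a 2i feed, whereas PD0325901 alone in serum/LIF holds it down through 24. Labs don't all see this, and my line might behave differently, so I'll blot pERK and total ERK at 2 and 24 hours in both media and untreated serum/LIF. Independence requires a response that survives continuous suppression. I'll adapt cells for two passages to serum/LIF with and without 1 µM PD0325901, then compare induced and uninduced wells within each.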